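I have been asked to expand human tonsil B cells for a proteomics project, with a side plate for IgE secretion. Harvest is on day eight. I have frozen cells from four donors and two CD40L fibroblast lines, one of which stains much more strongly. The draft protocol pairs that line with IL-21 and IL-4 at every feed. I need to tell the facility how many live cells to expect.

The draft assumes that helpful signals add up. With blood B cells on feeders and IL-21, however, as little as 1 ng/mL IL-4 can lower survival, and a continuous supply can cost about half the harvest. Strong CD40L makes matters worse. That knowledge rests on few feeder lines and may not carry over to tonsil, so I need to check it.

My default for proteomics will be 10 ng/mL IL-21 with no IL-4. For IgE, I will start with plenty of the weaker feeders and titrate IL-4 from 0.1 ng/mL, at seeding only. Later feeds will contain just IL-21.

First, I will cross IL-4 at zero or 1 ng/mL, both lines, and 1,000 or 4,000 feeders per well. Each donor gets all eight combinations in randomised triplicate, with 1,000 B cells per well in 96-well plates. The zero matters most, because every positive dose might carry a similar penalty. Density gets its own factor because adding feeders differs from putting more ligand on each one.

Second, I will measure absolute live B-cell numbers, viability and IgE on day eight.

Third, I will code each factor as −1 or +1, fit main effects and interactions, and discard unsupported terms. With A for IL-4 and B for expression, the core is y = b0 + b1·A + b2·B + b12·A·B. Changing to the stronger line shifts the response by 2(b2 + b12·A), so a negative b12 tells me that IL-4 makes that change less favourable.

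Fourth, I will plot every well, coloured by line, in separate panels with and without IL-4. A pooled average could hide the difference.

Finally, I will refine the influential doses in a three-level Box–Behnken design with squared terms. The facility gets its estimate once the recipe holds up in new donors.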